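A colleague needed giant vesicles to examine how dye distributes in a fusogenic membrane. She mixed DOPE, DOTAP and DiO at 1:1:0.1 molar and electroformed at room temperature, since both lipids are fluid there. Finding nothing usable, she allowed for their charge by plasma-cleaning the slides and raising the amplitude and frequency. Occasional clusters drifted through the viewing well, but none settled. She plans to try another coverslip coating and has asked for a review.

The most important change is to swell the film near 3 °C. A new coating cannot recover vesicles that never formed.

Her temperature choice accounts for fluidity but overlooks whether the bilayers can separate. At nearly 5 mol%, DiO is a structural ingredient. DOPE/DOTAP carrying this much aromatic dye is lamellar around 4 °C, can acquire connections between layers by 20 °C, and is extensively connected, with inverted micellar structures, at 37 °C. Those connections probably hold the film together. Measures aimed at charge therefore leave her with essentially no usable vesicles unless she also cools the chamber.

She should repeat the preparation as follows.

1. Deposit about 15 µL of the mixture, at roughly 1 mg/mL in chloroform, on nitrogen-plasma-cleaned ITO. Dry it under vacuum for 15 minutes.
2. Fit a 1 mm spacer and add 150 mM sucrose.
3. Bring the chamber itself to **3 ± 1 °C** and keep it there throughout three hours of swelling.
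4. Use a higher AC amplitude than for DOPC, finding the value through stepwise increases in cold runs. Record diameters too, because colder swelling with stronger, faster fields may give smaller vesicles.
5. Incubate the coverslip with 1 mg/mL avidin for 10 minutes and rinse it to reduce adhesion.
6. Move the sample into osmotically matched glucose, leave it for 30 minutes at 20 °C, and score only sedimented GUVs.

She can image the finished vesicles at room temperature. Fluid patches about twice as bright as their surroundings, or an absence of visible flickering, are no reason to discard them. If the bottom remains empty, she should first measure the actual chamber temperature.

The link to phase behavior is an inference, and 3 °C is not a proven optimum. Running cold and bench chambers with otherwise identical settings will show whether cooling helps her stock.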